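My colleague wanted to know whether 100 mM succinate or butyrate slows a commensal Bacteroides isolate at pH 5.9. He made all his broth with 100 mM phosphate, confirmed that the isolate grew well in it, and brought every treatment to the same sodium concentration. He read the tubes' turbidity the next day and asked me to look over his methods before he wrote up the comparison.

The missing treatment is acid without added buffer. Phosphate that cells tolerate alone can magnify or even reverse an acid's apparent effect, and his preliminary check could not detect that.

I would repeat both acids and the acid-free broth at 0, 10, 50 and 100 mM phosphate, using three independent cultures plus blanks. He should adjust each finished medium to pH 5.9 and measure pH just before inoculation and after growth. Each blank-corrected reading is then divided by its acid-free counterpart at the same phosphate level. A changing ratio suggests an interaction, which he can test with an acid × buffer term in a regression.

I would also drop the sodium top-up. Succinate is largely doubly charged here, so equal sodium leaves ionic strength unequal, and extra salt might worsen inhibition. Separate salt controls should match each acid's ionic strength.

He should keep the lowest phosphate level that limits drift to 0.2–0.3 units, provided adjacent levels agree. Otherwise, he should report each level with its final pH. The evidence is too thin to assume any concentration is safe for his isolate.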